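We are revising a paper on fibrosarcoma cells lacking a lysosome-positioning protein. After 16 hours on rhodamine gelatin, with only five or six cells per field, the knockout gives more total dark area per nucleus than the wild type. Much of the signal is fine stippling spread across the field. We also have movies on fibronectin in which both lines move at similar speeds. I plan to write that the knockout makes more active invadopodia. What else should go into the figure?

I would split that total before writing the sentence. Stippling on open gelatin may come from protease shed on vesicles, and it can rise far more than invadopodial digestion. Your single number blends the two.

Make a filled actin mask and have someone unaware of genotype count the spots. Give the figure three panels: the share of cells that degrade, spots under the mask per degrading cell, and spots beyond the mask per unit of cell-free area. Use at least three independent, density-matched experiments, with an unseeded coverslip to establish false counts. Only the under-cell spots, ideally coinciding with actin puncta, speak to invadopodia.

Your movies need repeating on rhodamine gelatin, because relative speeds can change with the coating. Take a frame every 10 minutes throughout the incubation. A knockout that stipples more without moving faster is unlikely to owe this to longer trails, although heavier footprints remain possible.

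A secretion claim would also need zymography and blots of serum-free conditioned medium loaded by cell number, protease detected on vesicles, and loss of stippling after protease depletion.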